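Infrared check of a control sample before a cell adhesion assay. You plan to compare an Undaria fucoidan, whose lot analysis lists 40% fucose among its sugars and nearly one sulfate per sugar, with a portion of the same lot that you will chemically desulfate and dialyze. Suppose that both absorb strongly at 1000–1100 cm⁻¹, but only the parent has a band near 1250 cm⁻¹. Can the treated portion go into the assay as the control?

Yes, it can. The band near 1250 cm⁻¹ belongs to sulfate, and removing sulfate is the purpose of your treatment.

A missing sulfate band is grounds for rejection when an uncharacterized powder is supposed to be intact fucoidan. One commercial product lacks that band and has mannitol as its only detectable sugar, despite showing carbohydrate absorption and a believable molecular weight. Your control, however, comes from a lot with documented fucose and sulfate, and the untreated parent still shows the band. The difference between the two spectra is the one you intended to create.

Proceed as you would with any modified polysaccharide. Keep the paired spectra as a record of the reaction. Report residual sulfur if you want to quantify the removal, and measure the size of both samples, since desulfation can shorten chains. Dose them at matched carbohydrate concentrations, because sulfate contributes to the parent's weight.

There is no fault to correct. Label the treated portion "desulfated fucoidan" and run it beside the parent in the adhesion assay.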